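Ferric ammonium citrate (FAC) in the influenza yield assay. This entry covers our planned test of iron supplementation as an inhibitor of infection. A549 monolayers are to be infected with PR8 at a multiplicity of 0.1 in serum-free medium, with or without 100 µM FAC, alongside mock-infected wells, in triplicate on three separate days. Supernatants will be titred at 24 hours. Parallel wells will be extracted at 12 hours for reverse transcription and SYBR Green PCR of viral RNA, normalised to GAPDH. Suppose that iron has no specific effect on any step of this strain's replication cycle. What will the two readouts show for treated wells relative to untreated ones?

Your treated wells receive ammonium and citrate as well as an iron load, so the question is whether any of these could move the readouts without a specific action of iron on the virus.

Toxicity is the first candidate, since iron can promote lipid peroxidation and serum-free medium offers little protection. To lower titres convincingly, though, it would have to kill or disable a large fraction of the monolayer within 24 hours. A549 cells have strong antioxidant defences, and 100 µM FAC is an ordinary iron-loading dose, so that is unlikely. A viability measurement on FAC-treated mock wells would document it.

Ammonium can block influenza entry by raising endosomal pH, and your untreated wells do not control for that. However, substantial inhibition takes millimolar concentrations, whereas FAC supplies roughly 0.1 to 0.2 mM, comparable to what glutamine breakdown already contributes to medium. The citrate is similarly too dilute to remove much of the calcium or magnesium.

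Finally, GAPDH normalisation cancels differences in RNA input only if iron leaves GAPDH itself reasonably steady. A false twofold reduction would require a one-cycle shift in the reference, which is unlikely after 12 hours at this dose in normoxic cells. Extraction should remove iron that might otherwise affect the PCR, and you can see any reference drift in the raw GAPDH values at equal RNA input. The titre is independent of this normalisation, and carried-over FAC is diluted during titration.

Under your assumption, both readouts should be about the same in treated and untreated wells. Expect 24-hour titres within ordinary assay scatter and a normalised viral RNA ratio near one at 12 hours, with no infectious virus and only background PCR signal in the mocks.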